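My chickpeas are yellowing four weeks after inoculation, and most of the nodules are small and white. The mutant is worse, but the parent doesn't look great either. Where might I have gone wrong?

Most likely the plants are short of nitrogen because the nodules aren't fixing. With the parent affected too, look first at what they share:

- The inoculant may be wrong or poorly effective. Chickpea needs its own Mesorhizobium, so use a fresh culture of a proven strain such as M. ciceri CC1192.
- The roots may be too wet or hot. Use a free-draining mix, empty the saucers and aim for 20 to 25°C.
- The feed may be off. Several millimolar nitrate suppresses nodules, so stay at or below about 0.5 mM, and supply phosphorus, iron and molybdenum at pH 6 to 7.

Tip out a few parent plants and slice their nodules, which should be pink by now. White interiors on healthy roots, with the oldest leaves yellowing first, point to the strain. Brown, soft roots suggest waterlogging or rot, while yellowing of the youngest leaves suggests iron.

To confirm, give a few spare pots 5 mM potassium nitrate. Greener growth in seven to ten days means nitrogen was limiting, and the same feed will rescue plants you need for seed.

Next time, grow both genotypes with the old inoculant, a fresh proven strain, no inoculant and nitrate alone. Hold off judging the mutant until the parent makes pink nodules.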